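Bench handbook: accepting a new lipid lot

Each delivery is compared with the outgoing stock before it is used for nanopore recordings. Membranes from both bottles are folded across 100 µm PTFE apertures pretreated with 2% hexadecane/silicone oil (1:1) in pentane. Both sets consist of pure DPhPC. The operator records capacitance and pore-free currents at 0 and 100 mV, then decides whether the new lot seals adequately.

1. Keep the usual pretreatment. Silicone oil is reported to cause leaks when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). These membranes contain only lipid, so the mixture suits both sets.
2. Form several independent membranes per lot, because individual seals vary.
3. Confirm a bilayer capacitance, because an oil plug can mimic a tight seal.
4. Compute G = [I(V) − I(0)]/V, which removes the current offset.
5. Compare the lots directly, and accept the delivery if its conductance is similar and below roughly 0.1 nS.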